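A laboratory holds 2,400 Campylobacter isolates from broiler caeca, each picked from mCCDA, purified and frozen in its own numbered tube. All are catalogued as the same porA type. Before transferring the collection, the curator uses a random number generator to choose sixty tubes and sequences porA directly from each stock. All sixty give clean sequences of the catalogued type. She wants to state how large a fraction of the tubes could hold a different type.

The derivation starts by asking which population had a fair chance of being sampled. Matching colonies mislead when they are used to describe a caecum or a plate's total growth, since abundant types may yield few pickable colonies. Such questions call for deep sequencing of the sample and a whole-plate sweep. Here the population is the tubes themselves. Each was equally likely to be chosen, and every chosen tube gave an answer, so the ordinary calculation holds.

1. Let p be the fraction of tubes containing another type. A randomly chosen tube matches the catalogue with probability 1 − p.

2. Treating the draws as independent, n tubes all match with probability (1 − p)^n.

3. This probability falls as p rises. The one-sided 95% upper confidence limit is the value at which a complete match would occur only 5% of the time, so set (1 − p)^n = 0.05.

4. Taking the nth root and rearranging gives p = 1 − 0.05^(1/n).

5. With n = 60, the limit is 0.049, equivalent to about 117 of the 2,400 tubes. The quick approximation 3/n gives 0.05, in agreement.

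6. The tubes were actually drawn without replacement. If D of them differ, the exact probability of finding none is C(2400 − D, 60)/C(2400, 60), where C counts combinations. Only 2.5% of the collection was examined, so the simpler formula is very close and errs slightly on the cautious side.

The curator can report that all sixty randomly selected stocks matched and that, with 95% confidence, no more than about 4.9% of the tubes hold another porA type. No further laboratory work is needed to support that statement.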